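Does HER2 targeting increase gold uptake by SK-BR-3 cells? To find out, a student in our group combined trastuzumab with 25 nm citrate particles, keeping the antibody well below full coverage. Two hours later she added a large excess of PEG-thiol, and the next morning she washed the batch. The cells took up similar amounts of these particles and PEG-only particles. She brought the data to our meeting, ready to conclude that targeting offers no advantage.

That conclusion would blame an antibody that may no longer be there. Even at low coverage, and even when added first, adsorbed IgG can become undetectable after overnight treatment with excess PEG-thiol and washing. She may have compared two batches of PEG-coated gold. Displacement is the likely explanation, although it is unproven and findings differ among labs.

She can settle the matter by preparing unmodified and tethered trastuzumab side by side. For the tether, she should use a 2.5-fold molar excess of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate, reacting overnight at 4 °C and pH 8.6. Each antibody then gets two cold hours with bare gold, at about ten per particle, before her usual backfill and washes. The linker's sulfur end should keep around five attached.

Before returning to cells, she needs to strip a known quantity of particles with DTT and hot SDS and measure the released protein by SDS-PAGE against plain and PEGylated standards. Dividing antibody moles by particle moles gives the loading. Only a batch with confirmed antibody can answer her uptake question.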